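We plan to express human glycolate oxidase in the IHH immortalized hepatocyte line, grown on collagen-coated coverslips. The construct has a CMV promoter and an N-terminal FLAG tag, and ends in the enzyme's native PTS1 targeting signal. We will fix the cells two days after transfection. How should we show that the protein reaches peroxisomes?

Tags can mask targeting signals, but yours sits at the opposite end of the protein.

You are also borrowing a cell line's delivery machinery, and a line can lack one route while its organelles look healthy. That misleads you only if your cargo needs the missing route. IHH cells lack PEX7, the receptor for the other peroxisomal signal, PTS2. Proteins with that signal stay cytosolic, leaving the cells deficient in phytanic acid α-oxidation and plasmalogens. For such cargo, I would send you to HepG2 cells or control fibroblasts. Your enzyme uses PTS1, which needs no PEX7 and works in this line.

Ordinary double immunofluorescence will do. Fix, permeabilize with Triton X-100, and stain for FLAG and catalase, including untransfected cells to judge background. Take confocal sections of moderately expressing cells, and look for FLAG puncta that coincide with catalase.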